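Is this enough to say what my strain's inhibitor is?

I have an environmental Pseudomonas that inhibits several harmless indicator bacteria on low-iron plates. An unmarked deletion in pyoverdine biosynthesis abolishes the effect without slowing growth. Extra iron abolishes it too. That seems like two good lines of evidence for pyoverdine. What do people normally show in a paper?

Best answer: Those two lines test the same thing. Iron turns off the pathway you deleted, and other antimicrobials may depend on that pathway, perhaps through signalling or shared enzymes. You can currently report a requirement for the gene and for low iron.

The experiment that matters most uses purified pyoverdine, checked by HPLC for contaminants. Put it on your original indicators and agar at doses below, at and above what the strain makes. Run solvent and iron-saturated pyoverdine alongside.

Next, try to get pyoverdine without inhibition. Grow the strain in different low-iron media, quantify pyoverdine, and compare extracts on a single agar so that indicator sensitivity stays constant. An inactive sample full of pyoverdine argues that something else is needed.

If realistic doses reproduce the zones and activity purifies with pyoverdine, name it. Otherwise, fractionate cells and supernatant and assay everything, including the most hydrophobic fractions.

The evidence for this kind of misattribution is thin, and its frequency is unknown. These tests will show whether it affects your strain.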